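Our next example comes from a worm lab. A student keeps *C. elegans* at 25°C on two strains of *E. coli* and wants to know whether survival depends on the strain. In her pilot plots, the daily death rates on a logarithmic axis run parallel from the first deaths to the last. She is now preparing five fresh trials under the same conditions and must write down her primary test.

She should use the ordinary logrank test, stratified by trial. You may recall that diets at this temperature often change only early adult mortality. When that happens, late deaths dilute the difference, and we prespecify an early-weighted Wilcoxon test. But look at her pilot. Parallel lines on a log axis mean that the ratio of death rates stays constant with age, which is exactly where logrank works best. Extra weight on early deaths would gain her nothing. She goes ahead as usual and reports the mean lifespan difference with its confidence interval.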